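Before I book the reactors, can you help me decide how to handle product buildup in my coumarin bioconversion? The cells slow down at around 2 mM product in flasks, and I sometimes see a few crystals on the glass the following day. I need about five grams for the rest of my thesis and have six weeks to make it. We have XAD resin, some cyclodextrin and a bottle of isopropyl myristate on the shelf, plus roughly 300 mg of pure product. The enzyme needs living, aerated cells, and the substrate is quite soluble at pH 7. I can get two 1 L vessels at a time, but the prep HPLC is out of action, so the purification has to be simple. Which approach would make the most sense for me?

I'd use the XAD. At 2 mM you're making only about 0.3 to 0.4 g/L, so five grams would take around 15 L before losses. Resin can keep dissolved product low and leaves you a simple workup. Seeding alone is less promising, because your crystals seem to appear only once the cells have slowed.

1. Spend two days testing binding of product and substrate, separately and together, in spent medium. This needs only about 30 mg of product. Wash the resin with methanol and then water, and keep it wet.
2. Compare flasks with 0, 20, 50 and 100 g/L wet resin, feeding substrate in portions. Assay both beads and liquid, and include a flask spiked with 2 mM product at the start to confirm inhibition.
3. Run both reactors in week two with the best loading, keeping oxygen above 30% and dissolved product below 1 mM. Bag the resin in mesh if the impeller grinds it.
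4. Sieve out the beads, wash with water, elute with ethanol or acetone, concentrate and recrystallize using your seeds.

At 1 g/L isolated, you need three paired runs, so book four. If resin strips the substrate or harms the cells, try 10 to 20% isopropyl myristate after checking partitioning, though it's hard to evaporate. Cyclodextrin comes last because it complicates recovery.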